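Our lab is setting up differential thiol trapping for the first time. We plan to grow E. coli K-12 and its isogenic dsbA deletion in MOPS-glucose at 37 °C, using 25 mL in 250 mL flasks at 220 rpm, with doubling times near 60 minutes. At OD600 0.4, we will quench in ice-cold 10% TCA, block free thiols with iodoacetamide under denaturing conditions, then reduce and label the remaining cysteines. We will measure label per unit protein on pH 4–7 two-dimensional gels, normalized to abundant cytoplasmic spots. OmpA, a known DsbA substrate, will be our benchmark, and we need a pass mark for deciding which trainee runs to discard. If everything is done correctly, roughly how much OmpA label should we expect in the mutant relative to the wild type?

I'll start with the direction. Free thiols are blocked first, so the label reports cysteines that were oxidized. Wild-type OmpA should have its single disulfide almost fully formed, and the tempting expectation is nearly zero label in the mutant.

But losing DsbA removes the fast route to that disulfide without forbidding slower ones. MOPS-glucose lacks the cystine of rich broth, which removes one oxidant. These flasks are well aerated, however, and OmpA is stable, so it has time to oxidize in the living cell. The gel measures that accumulated pool.

How much could that matter? With first-order oxidation competing against dilution by growth, the oxidized fraction is the doubling time divided by the sum of the doubling time and the oxidation half-time. A four-hour half-time gives 60/(60 + 240) = 0.2, one hour gives 60/(60 + 60) = 0.5, and fifteen minutes gives 60/(60 + 15) = 0.8. I don't know the half-time here, so a flawless run might show substantial label.

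Could handling explain such a signal instead? Cold TCA suppresses thiol exchange, and denaturation exposes buried cysteines, so correct technique should add little. Lower OmpA abundance in the mutant is covered by measuring label per protein. The cytoplasmic spots correct for labeling efficiency, but they come from a reducing compartment and could look perfect while periplasmic cysteines oxidize. A high ratio alone therefore cannot separate poor blocking from real biology.

I expect less label than in the wild type but well above zero, with about half as a rough guess. I am fairly sure of the direction and too unsure of the size to discard runs on it.

Base the pass mark instead on a portion of each trainee's wild-type extract that is fully reduced, cleared of reductant, and then blocked and labeled normally. Provisionally require its OmpA label to be below a tenth of the ordinary wild-type signal, and let the runs that pass establish your mutant ratio.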